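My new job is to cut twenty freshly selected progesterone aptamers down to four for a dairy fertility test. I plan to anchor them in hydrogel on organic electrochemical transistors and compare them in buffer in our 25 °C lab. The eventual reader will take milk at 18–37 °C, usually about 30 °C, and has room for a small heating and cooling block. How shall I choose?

Ordinarily I'd rank them by signal at 25 °C, but that risks throwing out a usable aptamer. On this platform a cortisol aptamer can be silent there, still bind in solution, and respond in opposite directions when cooler and warmer. Warming might alter the free aptamer's fold, or it might bring out a competing response from the gel or tether. I don't know whether progesterone will follow suit, so I'll look.

I'll screen at 18, 21, 25, 30, 35 and 37 °C, noting direction and fitting a separate dose-response curve at each responsive temperature. Anything silent gets titration calorimetry before I call it a nonbinder.

Promising candidates then go into milk, on one device each, at 18, 25, 30 and 37 °C. I'll need triplicate blanks, near-saturating doses and mid-range doses, the last to catch affinity changes, with a nonbinding strand throughout. Steady blanks won't be enough. A shared calibration needs the specific response to keep its sign and size at both doses.

Failing that, I'll try the block and calibrate at its set point. I'll shortlist the four that respond most clearly in milk at a temperature we can hold.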